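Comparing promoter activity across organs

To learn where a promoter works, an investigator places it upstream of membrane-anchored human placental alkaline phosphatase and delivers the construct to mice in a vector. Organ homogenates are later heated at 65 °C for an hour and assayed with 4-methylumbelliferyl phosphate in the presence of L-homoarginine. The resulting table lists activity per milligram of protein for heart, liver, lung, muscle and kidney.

Regard a high kidney value as probable background. Although heat and L-homoarginine suppress most native phosphatases, mouse kidney can retain enough activity to make a specific promoter appear leaky. Evidence for this comes from small groups of male C57BL/6 mice, so measure it in your own animals. Process kidneys from several vehicle-treated mice identically, and subtract their mean from the treated mean, with a confidence interval. Credit the reporter only when an excess is supported by histochemical staining or reporter mRNA. Without those controls, report kidney as unresolved.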